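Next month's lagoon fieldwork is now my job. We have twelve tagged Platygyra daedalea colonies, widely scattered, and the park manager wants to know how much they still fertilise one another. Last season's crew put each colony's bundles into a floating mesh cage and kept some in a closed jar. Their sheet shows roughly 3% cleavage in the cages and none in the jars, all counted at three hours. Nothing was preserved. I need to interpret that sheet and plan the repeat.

These counts arise when bundles break apart and bathe the eggs in their parent's sperm. Outside sperm may or may not arrive, and the embryos look alike either way. Platygyra can self, so the whole 3% could be selfing. Blank jars cannot exclude it, because colonies may differ in self-compatibility and the barrier seems to weaken over several hours. Last season's figure is only an upper bound on outcrossing. This time I need larval genotypes above all.

1. I will keep each colony's eggs separate, take tissue from donors and gravid neighbours, and log spawning nights and times to identify plausible mates.

2. Each cage gets a sealed jar from the same colony, plus washed, sperm-free eggs to test for parthenogenesis.

3. I will record cleavage stages at three and six hours. First cleavage takes one to two hours, so two-cell embryos at six hours were fertilised at four to five. If they were already cut off from outside sperm, that suggests selfing. The delay is thinly documented, and this checks it in our colonies.

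4. I will isolate embryos by the four-cell stage, before they fragment easily, rear them for about 36 hours, and genotype larvae and adults at several hundred filtered SNPs.

5. I will compare CERVUS and COLONY, with selfing allowed and mothers included as candidate fathers. Both must allow for genotyping error and unsampled fathers, and I will validate them on known crosses.

6. Selfed larvae should carry only maternal alleles and retain about half the mother's heterozygous loci. Clones retain nearly all, and outcrossed larvae carry non-maternal alleles. Sperm-triggered meiotic parthenogenesis will remain hard to exclude.

7. I will report total fertilisation multiplied by the outcrossed fraction. If none of n larvae is outcrossed, that fraction's 95% upper limit is about 3/n, which is optimistic with few mothers.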